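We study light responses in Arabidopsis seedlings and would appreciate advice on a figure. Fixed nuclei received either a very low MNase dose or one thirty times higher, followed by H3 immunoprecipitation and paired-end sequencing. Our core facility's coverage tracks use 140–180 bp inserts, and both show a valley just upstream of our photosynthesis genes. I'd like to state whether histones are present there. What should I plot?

Go back to the raw pairs and plot low-dose fragments shorter than 140 bp, normalized per million fragments in that class. Fragile nucleosomes get cleaved internally even at that dose, so the facility's window excludes them, and a wider window would bury them under intact particles. Treat the high dose likewise and overlay the tracks. A peak within the valley that shrinks at high dose points to an unstable histone-containing particle. Support comes chiefly from flies and yeast, so verify the pattern in independent seedling batches. An absent peak won't prove vacancy.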